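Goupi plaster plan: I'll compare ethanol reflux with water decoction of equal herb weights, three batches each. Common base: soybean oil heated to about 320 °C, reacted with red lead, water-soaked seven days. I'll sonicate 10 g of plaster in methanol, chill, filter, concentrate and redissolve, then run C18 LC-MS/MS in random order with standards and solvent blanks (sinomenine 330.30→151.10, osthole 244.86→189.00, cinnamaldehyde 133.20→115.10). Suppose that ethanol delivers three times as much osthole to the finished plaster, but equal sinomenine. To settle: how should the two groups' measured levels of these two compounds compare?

Expected result: Osthole should measure about three times as high in the ethanol plasters as in the water plasters, and sinomenine should be about equal, within the scatter of the three batches.

Reasons: Both groups use the same herb weight, base, sample mass and workup. Losses during sonication, chilling and concentration should therefore remove about the same fraction of a given compound from each. Incomplete recovery would lower the absolute amounts while preserving the ratios. Random injection order keeps instrument drift from consistently favouring either group.

Could material from the base overlap the target peaks? Oil heated to 320 °C and reacted with red lead contains lead soaps, fatty acids and oxidation products, and some will enter the methanol. A shared background would pull the osthole ratio towards one. For example, a background equal to the water group's true signal would turn 3:1 into 4:2.

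To contribute that much, though, a base component would need to match the target's retention time, precursor mass and fragment mass, and be abundant as well. That is unlikely for either 244.86→189.00 or 330.30→151.10. Chilling and filtering remove much of the fat, and most remaining lipids are retained longer on C18 than the targets, especially the fairly polar sinomenine. A trace contribution would hardly register: a background of 5% of the water group's signal gives 3.05/1.05, or about 2.9. Overlap from the base is not a realistic threat to this comparison.

Readout: Identify each peak against its standard, use the solvent blanks to confirm that there is no carryover, and convert areas within the calibration range to micrograms per gram of plaster. Report the mean and spread of the three batches in each group. The ethanol-to-water ratios should be close to 3 for osthole and 1 for sinomenine.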